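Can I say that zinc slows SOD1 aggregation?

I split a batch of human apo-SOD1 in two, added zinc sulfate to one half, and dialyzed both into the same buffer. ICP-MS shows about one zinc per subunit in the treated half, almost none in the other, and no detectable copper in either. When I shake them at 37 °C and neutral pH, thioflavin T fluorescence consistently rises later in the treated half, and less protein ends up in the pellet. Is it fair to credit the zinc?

Best answer: Yes. Adding metal back can mislead when copper meets a protein with free cysteines. Copper can catalyze their irreversible oxidation, which metal analysis and activity assays miss, so those experiments need a thiol count and a control that bypasses or reverses the loading. You added only zinc, which is redox-inactive, and neither sample contains detectable copper. Both halves also share a batch and a buffer. Compare the lag times across replicates as usual, give the measured occupancy, and report that zinc delays aggregation under your conditions.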